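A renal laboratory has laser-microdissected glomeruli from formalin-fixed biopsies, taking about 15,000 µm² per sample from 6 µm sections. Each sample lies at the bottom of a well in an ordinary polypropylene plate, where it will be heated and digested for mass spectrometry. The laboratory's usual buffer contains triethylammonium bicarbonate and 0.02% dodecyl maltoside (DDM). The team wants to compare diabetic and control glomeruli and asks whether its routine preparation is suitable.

Recovered protein equals extracted protein minus losses. Adsorptive loss is roughly wetted area multiplied by protein bound per unit area, and DDM reduces the second factor.

For droplets hanging from Teflon, both factors are probably small already, and DDM can cost identifications. Laboratories disagree about that penalty, so anyone using such chips should check matched samples with and without it.

These glomeruli, however, are processed in polypropylene wells, whose walls can bind much of a tiny sample. The loss that DDM prevents is substantial here. Keep the 0.02% DDM and proceed as usual.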